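A luminescence assay is meant to report how much tagged protein a preparation of virus-like particles contains. Read against buffer, it can overstate the amount, since even untagged particles can produce light, possibly by slightly activating the detection enzyme. An empty control leaves the accompanying material's effect hidden in the result.

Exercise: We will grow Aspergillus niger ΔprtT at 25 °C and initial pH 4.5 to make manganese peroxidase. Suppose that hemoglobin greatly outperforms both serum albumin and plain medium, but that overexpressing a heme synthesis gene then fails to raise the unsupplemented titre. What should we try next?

Solution: Plain medium is the buffer, heme is the tag, and several grams of globin per litre are the accompanying material. If that material causes the gain, heme's importance has been overestimated, and a second heme gene would disappoint too. Untagged particles closely match tagged ones, whereas albumin is an imperfect match for globin, so we need several proteins.

Albumin can miss most of a boost that heme-free soy or milk reproduces completely, even in ΔprtT. They may divert residual proteases, though this is unproven. As the finding isn't universal among laboratories, compare 5 g/L soy protein and 7.5 g/L skim milk with equal doses of hemoglobin for four days. Include fresh hemin, which may do nothing. If only the proteins help, retain one and turn the engineering toward proteolysis and secretion.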